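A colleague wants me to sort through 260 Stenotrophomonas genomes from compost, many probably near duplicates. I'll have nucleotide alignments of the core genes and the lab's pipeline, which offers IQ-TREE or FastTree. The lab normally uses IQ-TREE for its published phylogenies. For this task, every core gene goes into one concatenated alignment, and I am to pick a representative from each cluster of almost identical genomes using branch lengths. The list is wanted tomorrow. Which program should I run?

Close relatives, nucleotide data and a possible change of program make me think about support values. On this sort of material, FastTree's SH-like supports can average well above IQ-TREE's SH-aLRT. That causes trouble when loci are kept by a mean-support cutoff set for IQ-TREE, because the same number can pass nearly every FastTree gene tree.

Does any decision in my job depend on support? Every core gene goes into the concatenation, so supports neither select nor weight loci. The representatives will be picked from clusters by branch length. Even if FastTree prints higher supports throughout, those numbers won't affect who goes on my list.

Scoring a sample of loci in both programs would therefore be checking a filter that I'm not using. What I need is a quick overview that exposes redundant genomes, and FastTree is a reasonable tool for that. Its speed also suits the deadline.

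I'll concatenate the genes, run FastTree in nucleotide mode, and take one genome from each tight cluster.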